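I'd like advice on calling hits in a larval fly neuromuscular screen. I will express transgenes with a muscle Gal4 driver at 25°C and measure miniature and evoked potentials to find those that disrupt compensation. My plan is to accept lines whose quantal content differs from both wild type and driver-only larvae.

Test against the heterozygous driver, reared alongside, and drop the wild-type requirement. With MHC-Gal4 at 25°C, driver-only larvae have miniatures about a quarter smaller and quantal content about a third higher. Use wild type to measure your own driver's offset.

A junction that fails to compensate can have wild-type quantal content with an EPSP under half normal, so your rule could discard it. Read both amplitudes, because full compensation preserves the EPSP as miniatures shrink. Keep lines that fall short of the driver, provided the same receptor impairment alone is compensated.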